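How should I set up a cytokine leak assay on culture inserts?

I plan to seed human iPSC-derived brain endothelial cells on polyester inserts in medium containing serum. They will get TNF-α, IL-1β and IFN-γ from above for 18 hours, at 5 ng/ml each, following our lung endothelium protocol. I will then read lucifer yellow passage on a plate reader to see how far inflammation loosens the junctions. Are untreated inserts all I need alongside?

What stands out is a nanogram dose taken from another endothelium. On static nanomembrane chips without serum, iPSC-derived brain endothelium is activated and sometimes leaky at 10 pg/ml each. Most barriers fail at 25, and cells are noticeably lost at 50 to 100. Your dose is fifty times the top of that range, and a plate reader cannot tell loose junctions from missing cells.

Those figures come from one line and are not established with serum or on inserts, so find your own range. Treat inserts apically for your 18 hours with 0, 1, 10, 25, 50 and 100 pg/ml each, plus 5 ng/ml. Look for gaps by phase contrast first, and report any inserts too damaged to assay.

You also need coated, cell-free inserts. Their permeability, Pm, converts the whole-system value, Ps, into the endothelial value through 1/Pe = 1/Ps − 1/Pm. Compare Pe and ICAM-1 with untreated inserts from the same run.

Take 25 pg/ml as your provisional dose. Reduce it if cells disappear, and raise it only if the leak you need is absent.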